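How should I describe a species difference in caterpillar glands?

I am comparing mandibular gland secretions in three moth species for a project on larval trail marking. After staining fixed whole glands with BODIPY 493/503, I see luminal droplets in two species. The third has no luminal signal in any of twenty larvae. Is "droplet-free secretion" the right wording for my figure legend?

**Best answer:** That legend could mistake dye exclusion for a difference in secretion. One species' gland wall may block staining in every larva, so write "unknown" for now.

Slit fixed glands, restain, and image beside the slit, checking that contents remain. Slit a positive species too, as a handling control. Claim "no detectable neutral lipid droplets" only if exposed contents stay dark, a chemically different dye that labels your positives also shows nothing, and differential interference contrast reveals no similar droplets. Evidence for such barriers is limited, so let your own intact and slit glands decide.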